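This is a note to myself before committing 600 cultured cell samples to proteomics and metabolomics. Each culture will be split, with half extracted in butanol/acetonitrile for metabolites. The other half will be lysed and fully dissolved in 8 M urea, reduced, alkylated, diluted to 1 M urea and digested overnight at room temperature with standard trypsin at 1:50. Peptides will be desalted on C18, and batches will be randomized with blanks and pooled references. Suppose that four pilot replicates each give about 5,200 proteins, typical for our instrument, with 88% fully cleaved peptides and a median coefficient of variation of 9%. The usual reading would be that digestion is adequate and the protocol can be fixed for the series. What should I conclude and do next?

Your pilot supports the usual reading unless something could make those numbers look good while biasing comparisons among the 600 samples, so it is worth looking for such a route.

The first candidate is the split. Organic extraction precipitates protein, and pellets can redissolve unevenly, but your proteomics half never meets butanol or acetonitrile. It goes straight into urea and dissolves fully, so there is no discarded insoluble fraction hiding behind good peptide statistics.

Next is the digestion itself. Room temperature slows trypsin, and concentrated urea inhibits it, but you dilute to 1 M, which trypsin tolerates well, and allow a whole night. An outcome of 88% fully cleaved peptides is respectable. That figure covers only identified peptides, so it could conceal poorly digested material, but a large loss should also reduce depth, and 5,200 proteins is normal for your instrument. Erratic partial cleavage should inflate the variation, and your median is only 9%.

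Urea also brings cyanate, which can carbamylate lysines and peptide amino termini. That reaction is mainly troublesome with heat, and your overnight step is unheated and at low urea concentration. Standard trypsin may digest itself somewhat, but the fixed 1:50 ratio keeps that contribution similar across samples, and the pilot shows that enough activity survives. Residual urea and reagents are removed on C18.

Finally, the series differs from four replicates in lasting much longer, with changes in room temperature, reagents and column condition. Some drift is likely, and the pilot's 9% may understate the variation across batches. However, randomization keeps that drift from lining up with your biological groups, the pooled references track analytical changes, and the blanks reveal carryover. Nothing you describe suggests that one group of cultures would digest differently from another once fully denatured.

You can conclude with good confidence that digestion is adequate for comparative proteomics. Further optimization is unlikely to change your biological conclusions, so fix the protocol as piloted and start the series.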